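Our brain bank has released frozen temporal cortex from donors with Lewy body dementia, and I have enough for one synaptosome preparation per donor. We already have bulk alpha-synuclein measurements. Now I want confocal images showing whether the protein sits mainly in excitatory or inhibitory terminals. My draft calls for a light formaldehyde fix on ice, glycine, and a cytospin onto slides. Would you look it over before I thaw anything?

Human synaptosomes clump in formaldehyde too, and ice and glycine won't protect them. An inhibitory terminal could then be credited with its excitatory neighbor's alpha-synuclein.

I would switch to ethylene glycol bis(succinimidyl succinate), called EGS, which can be quenched completely. Support for it is qualitative and comes from mouse cortex, so rehearse on spare tissue. Confirm that your antibodies work and that brightfield particle sizes resemble those of an unfixed sample at matching density.

Disperse the material in ice-cold, amine-free PBS with one 27-gauge needle pass. Treat it for 10 minutes with 2 mM EGS from a fresh stock in dry DMSO, then for 30 minutes at 4°C with 50 mM glycine, pH 7.0. Replace the cytospin with an hour on polylysine glass, which captures the negatively charged terminals unaided. Plate sparsely, rinse, permeabilize, block and label.

Thaw only what you can process promptly, and pellet sparingly, since aggregates also form without fixation. For every donor, count particles positive for both VGLUT1 and VGAT. If they are frequent, don't assign alpha-synuclein to either class.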